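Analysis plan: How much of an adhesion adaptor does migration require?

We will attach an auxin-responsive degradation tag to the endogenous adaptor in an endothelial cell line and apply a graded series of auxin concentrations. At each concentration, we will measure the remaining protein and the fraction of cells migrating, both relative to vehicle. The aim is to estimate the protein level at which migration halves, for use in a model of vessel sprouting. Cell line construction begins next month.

The curve requires vehicle-treated cells to have normal adaptor activity. A fluorescent fusion could impair that activity, shifting or flattening the curve despite efficient degradation. We will therefore attach only a linker, a minimal degron and HA, isolate genotyped clones using a separately expressed marker, and quantify protein by HA immunoblot. Because small tags can also harm, we will first calculate 1 − V/P, the shortfall of vehicle-treated tagged cells (V) against untagged parents (P), in three biological replicates of this migration assay. We will fit the curve only if that is near zero and auxin leaves parents unaffected. Otherwise, we will revise the tag or dosing.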